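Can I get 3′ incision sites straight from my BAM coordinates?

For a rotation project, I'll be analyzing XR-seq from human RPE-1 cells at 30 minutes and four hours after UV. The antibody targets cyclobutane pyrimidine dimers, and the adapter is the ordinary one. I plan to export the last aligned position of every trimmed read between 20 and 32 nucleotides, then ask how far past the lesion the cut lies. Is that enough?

No, some of those positions would probably fall short of the real cut. In this kind of data, the genome right after short reads matches the 3′ adapter's opening three bases much too often, likely because misprimed products lose those bases at trimming.

Use a strand-aware lookup to get the three bases following each alignment's 3′ end. They must come from the reference, outside the read. Reject any read where they equal the adapter's opening triplet, however long it is. That helps considerably without being perfect. Filter both time points, then export your coordinates.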